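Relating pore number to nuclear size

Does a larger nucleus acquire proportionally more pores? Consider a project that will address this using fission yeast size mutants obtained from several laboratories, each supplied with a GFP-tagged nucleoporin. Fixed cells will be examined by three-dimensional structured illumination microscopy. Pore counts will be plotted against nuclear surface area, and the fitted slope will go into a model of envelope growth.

The slope is only meaningful if the counts share a baseline. In this preparation, strains bearing different tagged nucleoporins give reproducibly different counts. If the small mutant carries one tag and the large mutant another, a pooled fit can turn that difference into a false scaling law. It remains uncertain whether the discrepancy lies in detection or in the strains themselves.

The most important step is therefore to give every strain the same nucleoporin and fluorophore. Avoid Alm1, which reveals only about half the pores, and Nup211, which may share that limitation.

Next, process a wild type bearing that marker in every experiment, as counts vary between replicates. Compare equivalent cell cycle stages under fixed detection settings. For each nucleus, calculate

R = (N/A) / D,

where N is the count, A is surface area and D is the mean wild-type density in that experiment. Plot R against area, showing each replicate. Proportional scaling predicts values near one at every size. This is a practical presentation, though its superiority to raw density is unproven.

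Then examine any departure from one using total nuclear fluorescence per area from unreconstructed images. Simulations imply an undercount of some 10–30% at typical densities. The deficit increases with density and probably with clustering, so it can distort the curve even after normalization. A decline seen only in counts should not enter the model as a shortage of pores.

Repeat the decisive comparison with a second marker and its own control, since marker offsets may not be constant across mutants. Agreement does not exclude undercounting by both.

Where retagging is impossible, grow, fix and image wild types with each marker side by side on three days, and calculate each day's density ratio. Treat the markers as comparable under those conditions only if both the scatter and the departure from one are small relative to the effect sought. Otherwise, fit each marker's strains separately against their own baseline.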